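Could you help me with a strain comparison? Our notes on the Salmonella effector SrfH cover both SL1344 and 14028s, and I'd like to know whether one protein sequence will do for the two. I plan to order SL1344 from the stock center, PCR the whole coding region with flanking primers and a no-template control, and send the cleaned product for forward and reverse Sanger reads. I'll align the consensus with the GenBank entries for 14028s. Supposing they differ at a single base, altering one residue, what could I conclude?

A Sanger trace reports the majority base among a huge number of molecules, so the first thing to ask is whether an artefact could take over that majority. A polymerase error would have to arise almost at the start, from very few templates. With ordinary genomic DNA or colony material you begin with thousands of copies or more, and you aren't cloning, so any one error stays invisible. A miscall is also unlikely to give the same clean peak on both strands. If the genes were identical, you would expect a matching consensus, perhaps with ambiguous calls near the read ends.

The 14028s sequence could contain a database error, since you aren't reading that strain yourself. However, errors at any given position in a finished bacterial sequence are rare, and agreement between independently determined entries would make this remote.

Provided both reads cover the site cleanly and the no-template control is blank, you could conclude that the strains carry different srfH alleles, encoding proteins that differ by one residue. One sequence therefore won't describe both exactly, so record each with its strain and the substitution. Whether that residue changes SrfH function would need a separate experiment.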